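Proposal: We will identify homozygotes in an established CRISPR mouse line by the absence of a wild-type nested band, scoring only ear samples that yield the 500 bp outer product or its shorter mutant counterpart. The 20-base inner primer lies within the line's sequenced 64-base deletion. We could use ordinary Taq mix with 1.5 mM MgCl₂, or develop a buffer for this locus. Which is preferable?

Review: Poor DNA won't masquerade as homozygosity, because an outer product is required. I did pause over treating a mutation as a complete stop, since an impaired reaction can still yield plenty once amplified. Taq can extend primers across small indels at 1.5 mM MgCl₂, disguising homozygotes as carriers. With such alleles, labs' results are mixed, and you should check both hotter annealing and 0.8–1.0 mM MgCl₂ on known mutants.

That problem requires a nearly intact binding site, however. Your deletion removes all twenty bases, leaving no weakened site to prime from, so a custom buffer would gain you nothing. Use the ordinary mix with your routine controls, and call pups homozygous when they give the outer product without the inner band.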